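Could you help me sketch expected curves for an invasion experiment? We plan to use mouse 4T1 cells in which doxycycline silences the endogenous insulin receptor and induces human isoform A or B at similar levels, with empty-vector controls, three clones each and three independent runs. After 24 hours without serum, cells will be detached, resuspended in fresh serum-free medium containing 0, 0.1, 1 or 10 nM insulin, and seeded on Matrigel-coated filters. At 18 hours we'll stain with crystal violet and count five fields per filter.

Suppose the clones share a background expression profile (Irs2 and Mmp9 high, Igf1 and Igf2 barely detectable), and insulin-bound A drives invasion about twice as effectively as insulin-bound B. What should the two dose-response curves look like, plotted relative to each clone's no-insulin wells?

Normalizing to no-insulin wells works provided those wells are essentially unstimulated. Secreted IGF2 could undermine that, because it activates isoform A much better than B, raising A's baseline and shrinking its fold response. However, it would need to approach nanomolar concentrations. With Igf2 barely detectable, fresh medium at seeding and only 18 hours for accumulation, that is unlikely.

Insulin could also act through endogenous IGF1 receptors, but it does so weakly at these doses. Any contribution should be small, largely confined to 10 nM and visible in the empty-vector cells. Extra proliferation or survival could add to the counts too, although 18 hours after starvation leaves little time for a growth difference large enough to obscure the isoform effect. High Irs2 and Mmp9 are shared, so they support signalling and invasion without favouring either set of clones.

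Draw both curves starting at 1 and rising with dose, with A above B. Expect a small increase at 0.1 nM, a clear one at 1 nM and a response approaching its plateau at 10 nM. The isoforms bind insulin with broadly similar affinity, so the main difference should be height, with at most a slight leftward shift for A. The twofold advantage applies to the increase above baseline. As a rough illustration, if B reads 1, 1.1, 1.3 and 1.5 across your four doses, A should read about 1, 1.2, 1.6 and 2.0. Empty-vector cells with the endogenous receptor silenced should stay near 1.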